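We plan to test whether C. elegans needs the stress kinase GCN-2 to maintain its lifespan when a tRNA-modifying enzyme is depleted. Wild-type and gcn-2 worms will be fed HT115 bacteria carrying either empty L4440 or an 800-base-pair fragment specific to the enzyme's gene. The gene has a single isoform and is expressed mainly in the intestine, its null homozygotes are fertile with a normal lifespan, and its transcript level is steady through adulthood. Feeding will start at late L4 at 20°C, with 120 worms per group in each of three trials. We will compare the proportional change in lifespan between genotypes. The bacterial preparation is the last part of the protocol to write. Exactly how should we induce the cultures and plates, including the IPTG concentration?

The usual choice is to induce on plates containing 1 mM IPTG, but because GCN-2 responds to nutritional and translational stress, you need a preparation that does not itself affect your genotypes differently.

Could that induction be too weak? The intestine responds well to feeding RNAi, and a single, steadily expressed isoform gives no reason for extra induction in liquid. Could it be too strong? The nulls are fertile and live normally, so you have no reason to aim for partial knockdown.

IPTG is unlikely to harm worms at this dose, and all four groups receive it. Induction can slow bacterial growth, which matters if food becomes limiting, but a concentrated lawn deals with that. Carbenicillin targets cell wall synthesis, which worms lack.

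Two customary additives are harder to dismiss. Tetracycline inhibits mitochondrial translation, and GCN-2 helps worms tolerate mitochondrial stress, so weeks of exposure could distort your comparison. You do not mention FUdR, but it often goes into lifespan plates. It can be converted to fluorouracil, which enters RNA and inhibits some tRNA-modifying enzymes. It might therefore create a dependence on GCN-2 only during knockdown, which your empty-vector controls would not reveal.

I would grow each clone from a fresh colony for 12 to 16 hours at 37°C in LB with 100 µg/mL ampicillin and no IPTG. Match the densities, concentrate fivefold, and seed 200 µL onto 6 cm NGM plates containing 1 mM IPTG and 25 µg/mL carbenicillin, both added after the agar cools to about 55°C. Let the lawns dry, induce for 24 to 48 hours at room temperature in the dark, and bring them to 20°C before use.

My two precautions are to confine tetracycline to the initial streak plate and to omit FUdR, instead transferring worms to freshly induced plates daily during egg laying and every three days afterward. I am fairly confident this will give effective knockdown and an interpretable comparison, with a larger proportional lifespan loss in gcn-2 worms if your hypothesis is right.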